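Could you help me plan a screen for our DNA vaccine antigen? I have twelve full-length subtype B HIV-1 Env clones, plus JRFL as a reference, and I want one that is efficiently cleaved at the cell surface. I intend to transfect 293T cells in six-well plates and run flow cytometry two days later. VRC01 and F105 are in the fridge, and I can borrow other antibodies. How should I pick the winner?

Add PGT151 and an expression marker outside the CD4 binding site, and drop no clone merely for weak VRC01 staining. Use 2G12 or PGT121 as the marker, choosing one whose epitope the clone carries.

The customary VRC01/F105 ratio can lose you a good antigen. JRCSF Env is well expressed on transfected 293T cells and behaves as efficiently cleaved, but VRC01 and b12 hardly stain it, despite neutralizing its pseudovirus. With F105 also near background, the ratio tells you nothing.

Stain each clone beside JRFL with all four antibodies. Where VRC01 is bright, the ratio is reasonable. Where it is dim, calculate PGT151/marker and F105/marker as two separate values. High PGT151 binding with low F105 binding is indirect support for cleavage. Read both, because blocking cleavage in JRCSF only halves PGT151 binding and roughly doubles non-neutralizing binding.

If a clone matches JRFL for 2G12 and PGT151 and has low F105, its much weaker VRC01 signal suggests a misleading ratio. Shortlist it alongside the clones that pass the customary screen.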